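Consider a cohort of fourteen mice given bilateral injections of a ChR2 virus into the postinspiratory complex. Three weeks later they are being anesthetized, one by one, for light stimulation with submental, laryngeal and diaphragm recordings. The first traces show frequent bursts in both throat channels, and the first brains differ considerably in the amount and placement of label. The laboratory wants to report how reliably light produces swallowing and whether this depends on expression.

The essential precaution is to classify responses by timing. Weak expression might be expected to silence the submental channel, yet sparse, unbalanced labeling can activate both muscle groups in reverse order. Counting these events as swallows exaggerates reliability, and merging them with laryngeal activation conceals them.

1. Give each mouse water to establish its normal swallow. If it fails to swallow, check whether anesthesia is too deep.
2. Apply 25 pulses at each of five durations between 40 and 200 ms, spread over the breathing cycle. Swallows come most readily in inspiration and early postinspiration, so failures in late expiration mean little.
3. Obtain the lag by subtracting submental peak time from laryngeal peak time.
4. Note whether bursts persist beyond short pulses. Fit burst duration against pulse duration separately for every mouse and response pattern.
5. Assign trials using the table. Flag doubtful ones, since laryngeal activation can include some submental activity.

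| Category | Channels | Relation to pulse |
|---|---|---|
| Swallow | Both, positive lag | Outlasts short pulses, slope near zero |
| Atypical mixed | Both clearly active, negative lag | Confined to pulse, positive slope |
| Laryngeal activation | Mainly laryngeal | Tracks pulse |
| No response | Neither | None |

6. Confirm that the timing criteria accept water-evoked swallows. Do not demand equal size, as genuine light-evoked swallows may be about a third shorter with roughly half the submental amplitude.
7. Have someone unaware of the recordings count labeled neurons on each side. Compare response type with both the total and the imbalance.
8. Calculate swallow probability from the first category only, and present mice with atypical responses separately.

The reversed pattern rests on limited evidence, and no cell count serves as a cutoff. It is unclear whether low numbers or asymmetry is responsible. Illuminating one side and then both in well-labeled mice would help distinguish them. The pattern is not established in awake animals or at other sites.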